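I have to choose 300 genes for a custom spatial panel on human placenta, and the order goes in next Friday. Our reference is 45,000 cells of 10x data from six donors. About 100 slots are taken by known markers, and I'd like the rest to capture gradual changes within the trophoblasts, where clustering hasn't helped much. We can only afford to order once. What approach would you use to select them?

I'd run geneBasis on the trophoblasts alone, with your 100 markers preselected and donor as the batch. It adds whichever gene best helps reconstruct the cell neighbour graph, so it captures gradients without clusters and avoids redundancy.

First remove doublets, then limit candidates to a few thousand variable, reasonably detected genes, excluding dissociation, sex-linked and single-donor signals. Select about 170, keeping 30 slots for gaps. Consensus NMF is a good way to find missed programmes, and a fallback if geneBasis is slow. Pseudotime with tradeSeq is better when you already trust a trajectory, such as column to invasive extravillous trophoblast.

Your biggest risk is the reference. Whole-cell 10x badly undersamples syncytiotrophoblast, and villous samples miss deeply invasive cells. Fill those gaps from published single-nucleus or spatial data of matching gestational age.

Before ordering, select on five donors and test on the sixth, with counts thinned to mimic poorer detection. Check that the panel preserves cell ordering and predicts omitted genes better than a simple list of top variable genes, and that each gradient rests on several genes.

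Send the vendor a draft now, with 30 ranked substitutes. Very abundant transcripts such as CGA and CSH1 can crowd imaging assays, and the PSG, CGB and CSH families are hard to probe specifically.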